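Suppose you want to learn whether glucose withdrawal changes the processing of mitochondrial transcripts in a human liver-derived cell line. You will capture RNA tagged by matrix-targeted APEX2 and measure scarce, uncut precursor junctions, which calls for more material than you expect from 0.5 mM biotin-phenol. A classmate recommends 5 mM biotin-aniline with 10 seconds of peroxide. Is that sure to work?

**1. Is the improvement guaranteed?**

No, but expect it. In HEK293T cells with L242F APEX2, 0.5 mM probe restricts yield, while 5 mM biotin-aniline returns more RNA with no substantial off-target increase. Ten seconds of peroxide yields almost as much as sixty. Ordinary APEX2 also gains mitochondrial RNA from the probe switch. Yours is another cell type, so take these as starting conditions.

**2. Why not simply add more biotin-phenol?**

At 5 mM it lifts yield but also substantially lifts off-target recovery, making the eluate a poorer sample of the matrix.

**3. What should you do before committing the whole glucose series?**

Compare 0.5 and 5 mM biotin-aniline with your present recipe and a no-peroxide control. Load the biotin-aniline for 30 minutes at 37°C, give 1 mM peroxide for 10 seconds, quench and extract. After capture, assay MT-ND1 and cytosolic GAPDH mRNA by RT-qPCR. A falling ratio calls for an intermediate dose. The expected result is more MT-ND1 at a steady ratio, and on seeing that, run the series with 5 mM biotin-aniline.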